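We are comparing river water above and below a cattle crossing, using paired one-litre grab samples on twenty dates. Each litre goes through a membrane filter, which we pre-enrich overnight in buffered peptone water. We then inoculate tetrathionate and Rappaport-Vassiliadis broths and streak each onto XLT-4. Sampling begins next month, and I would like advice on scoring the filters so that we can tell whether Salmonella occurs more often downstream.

A blank result arises either because the filter caught no culturable Salmonella or because the organism was lost during culture. Both selective broths can lose river isolates that are alive in the pre-enrichment, possibly because time in water stresses the cells. Collecting them on a membrane does not remove that risk.

Give every filter a third plate from the first date onward. When you inoculate the broths in your BSL-2 laboratory, also streak a loopful of pre-enrichment onto XLT-4. Hold it at 37°C, examine it after 24 and 48 hours, and confirm purified suspects by PCR or agglutination. One confirmed isolate from any plate makes the filter positive, while a nondetection requires three negative plates. Retain both broths, since the extra plate is not known to replace them.

Treat both sites identically, and run your paired comparison with and without the positives that the broths missed. That will show what the addition contributes, which is worth checking because support for it is narrow and competitors may overgrow plates streaked from plain peptone water.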